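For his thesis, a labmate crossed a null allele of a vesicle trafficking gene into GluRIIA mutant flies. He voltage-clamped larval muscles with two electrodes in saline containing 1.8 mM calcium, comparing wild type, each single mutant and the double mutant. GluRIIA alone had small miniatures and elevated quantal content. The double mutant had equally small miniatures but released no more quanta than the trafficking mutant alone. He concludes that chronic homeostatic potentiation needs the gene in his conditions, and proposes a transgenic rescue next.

The bath contained 1.8 mM calcium, slightly above the 1.5 mM taken as physiological for larvae, and that makes his reading sound. Missing compensation can mislead when it is seen only at around 0.3–0.5 mM. Some genotypes cannot express potentiation there but compensate once calcium is raised, so such hits must be repeated in higher calcium before the gene is called necessary. His double mutant already fails with ample calcium, in the same saline in which GluRIIA alone compensates. Clamping also avoids the nonlinear summation that would distort large synaptic potentials.

The ordinary analysis is therefore enough. He should take each muscle's mean evoked current over its mean miniature current, then test whether removing GluRIIA raises that ratio in each background. The trafficking mutant alone is the right reference for the double mutant, because it accounts for any change in baseline release.

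He can keep his conclusion, without assigning the defect to induction or expression, and go on to the rescue in the same saline.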